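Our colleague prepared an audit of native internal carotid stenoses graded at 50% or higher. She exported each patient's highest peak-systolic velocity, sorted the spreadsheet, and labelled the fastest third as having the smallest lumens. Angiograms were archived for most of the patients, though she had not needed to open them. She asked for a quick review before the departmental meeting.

A high carotid velocity can come from a small opening, a long lesion, or both. From about 7 mm, greater length tends to accompany faster flow at equal area, so her top third probably overrepresents long plaques. She should measure total angiographic length and re-sort by approximate area in mm²: 0.31 × length in mm/(velocity in m/s − 2.02). This needs velocities well above 2.02, and shorter lesions should be flagged. Because the effect has not appeared everywhere, she should check that the new order matches densitometric areas better than her original.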